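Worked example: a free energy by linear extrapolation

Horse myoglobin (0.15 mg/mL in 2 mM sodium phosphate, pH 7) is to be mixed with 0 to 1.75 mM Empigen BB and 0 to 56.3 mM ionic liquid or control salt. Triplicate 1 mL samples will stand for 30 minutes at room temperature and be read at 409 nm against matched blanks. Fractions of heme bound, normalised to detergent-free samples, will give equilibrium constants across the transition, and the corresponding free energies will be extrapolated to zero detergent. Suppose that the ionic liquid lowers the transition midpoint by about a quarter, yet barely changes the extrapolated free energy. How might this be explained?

I picture a myoglobin molecule first sitting in salt solution, with its heme held tightly. When detergent arrives, it binds hydrophobic patches, loosens the pocket and offers the heme somewhere else to go. An ionic liquid could help those steps while doing almost nothing to the protein alone.

Would the molecule have settled by 30 minutes? Spontaneous heme loss is slow, but detergent opens a much faster route, plausibly taking seconds to minutes. For timing to explain the shift, samples near the midpoint would still need to be changing substantially when read. Nothing given indicates that, so I would not make it my explanation, although rereading a midpoint sample an hour later is an easy check.

I also wonder about the extrapolation. Detergent binding and micelle formation need not be linear in concentration, and released heme makes the equilibrium depend on protein concentration. I would therefore call the intercept an apparent free energy. At fixed protein concentration it remains useful for comparison, though it is less precise than the midpoint.

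In the linear model, ΔG = ΔG₀ − m[detergent], so the midpoint equals ΔG₀/m. If the midpoint falls to three quarters while ΔG₀ stays put, m must rise by about a third, giving a steeper transition. My reading is that the ionic liquid leaves the detergent-free stability about unchanged but makes each increment of Empigen more effective, perhaps by favouring its binding or its uptake of heme. The control salt will show whether this is specific or simply an effect of ionic strength.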